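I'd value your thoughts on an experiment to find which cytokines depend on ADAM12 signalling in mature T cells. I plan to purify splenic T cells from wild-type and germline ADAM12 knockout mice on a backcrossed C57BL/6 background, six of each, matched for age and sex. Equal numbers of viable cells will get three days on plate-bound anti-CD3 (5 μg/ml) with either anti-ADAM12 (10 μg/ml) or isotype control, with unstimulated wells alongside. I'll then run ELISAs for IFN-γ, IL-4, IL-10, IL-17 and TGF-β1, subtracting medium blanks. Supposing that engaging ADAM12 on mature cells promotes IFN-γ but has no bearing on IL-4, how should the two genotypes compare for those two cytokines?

The informative comparison is the effect of anti-ADAM12 over isotype within each genotype. Provided the antibody engages mouse ADAM12 productively, as the supposition implies, wild-type cells can respond to it and knockout cells cannot.

A germline deletion could alter T-cell development, leaving fewer memory cells or generally less responsive cells, and so lower IFN-γ for a reason unrelated to signalling in the assay. To mislead, that defect would have to be large enough to prevent a response to costimulation. ADAM12-null mice that reach adulthood are broadly healthy, and nothing given suggests such a defect. Equal viable cell numbers remove differences in yield, while the anti-CD3 plus isotype wells show each genotype's underlying responsiveness. A major developmental problem should appear there and affect more than the antibody-dependent increment. It therefore remains a qualification on any baseline difference, without overturning the prediction.

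IL-4 could also move indirectly, since IFN-γ opposes Th2 differentiation. Over three days in unpolarised cultures, however, that feedback is likely to be modest, and much of the early IL-4 comes from cells already equipped to make it. C57BL/6 T cells produce relatively little IL-4 under these conditions, so equal values are informative only if they lie within the ELISA's working range.

With anti-CD3 plus anti-ADAM12, wild-type cells should produce more IFN-γ than knockout cells. The antibody should raise IFN-γ above isotype in the wild type and do nothing in the knockout, which should still make IFN-γ in response to anti-CD3. The isotype wells should be similar between genotypes, or somewhat lower in the knockout if natural ADAM12 engagement contributes in culture. IL-4 should be low and about the same in both genotypes with either antibody, and unstimulated wells should be near background for both cytokines.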